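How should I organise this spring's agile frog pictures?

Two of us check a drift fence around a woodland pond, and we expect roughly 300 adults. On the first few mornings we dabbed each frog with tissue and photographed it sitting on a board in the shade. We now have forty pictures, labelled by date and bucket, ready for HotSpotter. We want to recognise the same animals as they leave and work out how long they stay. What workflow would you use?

Best answer: The dark patches in pictures like yours arise from both pigment and tiny shadows cast by muscles and uneven skin. Those shadows persist on a dry frog in shade and shift between captures, so HotSpotter can miss real markings and match false ones. A sitting frog also folds much of its leg pattern out of sight.

The biggest improvement is to photograph the frogs underwater in a fixed pose. Water largely eliminates the shadows and gloss, and restraint stops the legs from changing position.

1. Wash off soil in a separate bath.
2. Prepare a plain basin with enough clean, amphibian-safe water to cover the frog, changing it if dirt or bubbles appear.
3. Have your partner take the frog by its ankles and dip it briefly, back uppermost. Ease the legs rearwards without twisting them or pulling them straight, and leave the shin markings uncovered.
4. Shade the basin with an umbrella. Shoot the whole frog through calm water, square to its back, without flash.
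5. Pick the best shot and apply the most revealing of a few saved exposure curves, since a frog may leave paler or darker than it arrived.
6. Select the complete body and legs, always facing the same way, even if that includes fingertips.

Next, run verified recaptures against a database of realistic size, with one true match apiece. For k = 1, 10 and 20, calculate the false rejection rate as true matches ranked worse than k divided by true pairs queried. Use that to decide how far down the list to look. See whether failures involve shadows or background, and slip in unmatched queries to catch observers accepting wrong frogs.

If your partner is away or a frog is delicate, let it float freely and inspect ten or more candidates. Support for the method is limited to indoor, within-season use in one population, so run your check early.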